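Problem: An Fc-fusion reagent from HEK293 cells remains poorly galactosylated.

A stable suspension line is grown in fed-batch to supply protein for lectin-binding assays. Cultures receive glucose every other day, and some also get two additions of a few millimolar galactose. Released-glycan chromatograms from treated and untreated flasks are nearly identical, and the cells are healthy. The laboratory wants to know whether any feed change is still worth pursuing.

The standard practice is to add galactose over the normal feed and abandon it if nothing changes, but this can miss a useful sugar. A precursor that fails as a bolus may work as a substantial portion of the feed, possibly because it is no longer scarce beside glucose.

Log the result as negative for that regimen only, then retest as follows.

1. Take the mass of glucose in a normal feed as your fixed sugar total.
2. Prepare feeds in which galactose supplies 0, 10, 21, 42 and 83% of it. At 42%, a 100 mg feed becomes 42 mg galactose and 58 mg glucose.
3. Use these mixtures at every scheduled sugar feed.
4. Measure residual glucose, osmolality and viability. Step down the galactose share if glucose is depleted.
5. Adopt the lowest share that improves galactosylation enough at a tolerable yield.

Support comes from a few related CHO lines, does not distinguish ratio from dose and timing, and is inconsistent across laboratories. To see whether withholding glucose helps in HEK293, include flasks given the same galactose on the same days with undiminished glucose.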